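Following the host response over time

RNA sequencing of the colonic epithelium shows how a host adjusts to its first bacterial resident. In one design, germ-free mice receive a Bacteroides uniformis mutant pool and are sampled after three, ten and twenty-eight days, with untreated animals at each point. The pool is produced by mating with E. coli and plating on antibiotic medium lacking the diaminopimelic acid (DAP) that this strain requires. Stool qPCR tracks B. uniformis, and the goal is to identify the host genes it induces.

The epithelium responds to everything in the gavage, which may include mating donor that withstood selection. Expression changes could therefore reflect E. coli or an interaction between the species. Repeated sampling offers no protection, since every treated group received the same pool and the qPCR recognises only B. uniformis.

Two checks should precede interpretation. First, spread the final inoculum on plates with and without DAP and incubate them aerobically to suppress the anaerobe. DAP-dependent colonies point to donor, and DAP-independent ones to an escapee or another contaminant. Second, even when nothing grows, analyse the existing stool DNA from every time point by shotgun profiling, or at minimum E. coli qPCR. Run germ-free, extraction-blank and donor-spiked controls in parallel. Follow positives with donor-specific markers and culture, especially soon after gavage, when DNA may come from dead cells.

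The findings determine the claim. Detection of the recipient alone supports monocolonisation, stated with a detection limit. Confirmed donor means reporting both bacterial loads and retesting the principal genes using a pure culture. Without testing, refer to "animals given the library" and say that carryover was not excluded.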